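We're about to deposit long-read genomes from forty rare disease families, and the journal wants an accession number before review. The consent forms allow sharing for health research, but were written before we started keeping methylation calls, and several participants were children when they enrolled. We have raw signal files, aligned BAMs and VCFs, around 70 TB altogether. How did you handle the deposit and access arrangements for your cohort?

I don't have a cohort of my own, but I'd deposit yours under controlled access in EGA, or in dbGaP if the work is NIH funded. Contact the helpdesk now about the volume, and register the study, since an accession can usually be issued before the upload finishes. Ask the editor whether that is sufficient and whether reviewers need access. Never make the files public to meet the deadline.

At the same time, send your ethics committee and data protection officer the consent forms and ask for a written decision on methylation and the childhood enrolments. Health research consent may well cover methylation, but check whether the wording limits you to DNA sequence, as methylation can reveal age, smoking and other health information. Participants who are now adults may need to reconsent, or you may need a waiver. Hold back unresolved individuals, and consider what their parents' genomes reveal about them.

I'd submit the VCFs and alignments first, converting to CRAM with unmapped reads retained and the exact reference recorded. Raw signal is probably most of your 70 TB and is rarely required, so keep it in institutional storage, as POD5 if it is nanopore data. If methylation isn't cleared, strip the MM and ML tags from the deposited copies, along with any PacBio kinetics tags. Withhold the signal too, because methylation can be called again from it.

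For access, EGA requires a data access committee and agreement. Use an institutional committee that will outlast the grant, restrict use to health research, and prohibit reidentification and onward sharing. Group datasets by consent terms, using Data Use Ontology codes, so that you can add or withdraw participants cleanly. Keep phenotypes and pedigrees coarse in public metadata, since rare diagnoses can identify families.

Before the bulk transfer, take one family through encryption, checksums and validation, and check file names and BAM headers for hospital numbers or initials.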